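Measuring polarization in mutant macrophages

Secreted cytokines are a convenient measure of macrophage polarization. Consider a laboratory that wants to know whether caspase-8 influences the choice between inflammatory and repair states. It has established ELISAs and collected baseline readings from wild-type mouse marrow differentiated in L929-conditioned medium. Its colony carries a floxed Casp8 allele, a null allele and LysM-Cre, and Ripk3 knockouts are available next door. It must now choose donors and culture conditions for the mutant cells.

Use Casp8 flox/flox LysM-Cre donors and differentiate their marrow in 100 ng/mL recombinant M-CSF. This combination can yield deleted macrophages without any block on necroptosis.

A flox/null donor looks more efficient because Cre has only one allele to remove, but such marrow in L929 medium can fail to give deleted cells. The suspected reason is that a single excision removes caspase-8 while progenitors still need it, so cells that escaped deletion take over. Two excisions may postpone the loss until it is tolerated. Conditioned medium also supplies an uncertain amount of M-CSF. Routine rescue with Ripk3 deletion or necrostatin-1 is a poor remedy, since either suppresses much of the cytokine phenotype.

1. Exclude the null allele from the cross, and take Cre-negative flox/flox littermates as controls.
2. Grow marrow in DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and the full M-CSF dose, which is about five times the usual amount.
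3. Replate on day 6 at 1.75 million cells per well of a six-well plate.
4. Verify deletion in the differentiated cells by PCR and immunoblot, and compare yield and macrophage markers with controls. A healthy monolayer may consist of escapers.
5. Apply the polarizing stimuli on day 7, including 10 ng/mL LPS as a reference. To test RIPK1 dependence, add 30 µM necrostatin-1 to parallel wells at that time.
6. Sample at 3, 6 and 12 hours for cytokines and LDH, since deficient cultures show extra death even at rest.

Experience varies between laboratories, and neither the timing explanation nor the need for so much M-CSF has been tested directly. Pilot the genotype and medium together, and reduce the dose only after comparing both yield and deletion. If either stays poor, consider a Ripk3- or Mlkl-deficient background with matched controls, accepting that the phenotype may change.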